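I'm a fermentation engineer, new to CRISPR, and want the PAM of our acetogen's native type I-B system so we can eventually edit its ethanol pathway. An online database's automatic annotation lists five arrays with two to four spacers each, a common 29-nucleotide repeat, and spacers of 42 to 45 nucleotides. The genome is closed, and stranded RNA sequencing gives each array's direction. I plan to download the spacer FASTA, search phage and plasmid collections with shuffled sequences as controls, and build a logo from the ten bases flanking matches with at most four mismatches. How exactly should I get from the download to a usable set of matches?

The closed genome makes assembly artefacts unlikely, and your RNA data settle orientation, so I am mostly wondering whether the download contains true spacers. A 29-nucleotide repeat is plausible for type I-B, but 42 to 45 is long for its spacers, which are usually in the middle to upper thirties.

The annotation software both finds arrays and decides where each repeat ends. With so few copies per array, a little variation near one end can make it stop early and assign the remaining repeat bases to the spacers. Moving about eight bases back would give a 37-nucleotide repeat and spacers of 34 to 37, a very ordinary combination. I think this is more likely than not, although lengths alone cannot prove it.

That error would hurt twice. Eight stray bases would contribute about six mismatches against a real target, exceeding your cutoff. If they sit at the 5′ end, any surviving matches would also have their flanks read from the wrong position. Shuffled controls would reveal neither problem.

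So before searching, extract all five arrays from the genome with some surrounding sequence, orient them by transcription, and stack the repeats with their neighbouring bases, including each final repeat. Look for nearly constant columns continuing beyond either annotated edge. Reassign those to the repeat and trim the spacers accordingly, letting the alignment set the number. If both edges become variable immediately, keep the spacers as downloaded.

Then deduplicate the spacers, make your shuffles from that set, and search both with blastn-short. Extend each hit to the full spacer length before applying your four-mismatch limit, and discard gapped matches, hits within CRISPR arrays and redundant copies of the same target. Take ten bases from each side on the strand that reads the same as the spacer. Expect the PAM immediately on the 5′ side, with the logo provisional because you have at most twenty spacers.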